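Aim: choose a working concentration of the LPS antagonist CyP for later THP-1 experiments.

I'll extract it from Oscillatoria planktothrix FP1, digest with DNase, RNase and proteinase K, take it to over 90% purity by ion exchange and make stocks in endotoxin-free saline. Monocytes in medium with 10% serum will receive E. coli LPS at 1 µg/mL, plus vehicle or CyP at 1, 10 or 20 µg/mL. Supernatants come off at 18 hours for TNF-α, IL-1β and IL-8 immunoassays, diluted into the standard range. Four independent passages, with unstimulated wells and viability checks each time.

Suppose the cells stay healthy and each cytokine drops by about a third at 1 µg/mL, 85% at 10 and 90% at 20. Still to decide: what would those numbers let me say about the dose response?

I'm reading this with an inhibition curve, a method suited to clean antagonists that have no stimulating activity themselves. A bacterial extract at just over 90% purity might not qualify, since endotoxin would survive those digestions. But even 1% endotoxin at the top dose would add only 0.2 µg/mL to the 1 µg/mL already present, and CyP would oppose that too. A stimulant using another receptor could contribute to the residual signal, but that is only a tenth of the response. Contamination therefore can't be distorting much, although a CyP-only well would help explain the remainder.

I also wonder whether 85% and 90% mark a true ceiling. A simple curve with half-inhibition at 2 µg/mL and complete eventual blockade predicts 33%, 83% and 91%, so I needn't invoke a resistant component.

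I can say that CyP inhibits all three cytokines dose-dependently in healthy cells, with half-inhibition between 1 and 10 µg/mL, roughly 2, and diminishing returns above 10. Three doses won't fix the IC50 or maximum precisely. I'd choose 10 µg/mL for this LPS dose and serum level, since doubling it gains only about five percentage points.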